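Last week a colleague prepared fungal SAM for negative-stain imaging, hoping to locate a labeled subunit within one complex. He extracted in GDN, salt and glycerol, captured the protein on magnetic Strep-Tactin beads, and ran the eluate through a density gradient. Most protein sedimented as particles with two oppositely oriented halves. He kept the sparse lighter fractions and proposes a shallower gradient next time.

A better gradient would still discard most of his protein. The inverted halves suggest complexes that paired in detergent, so he should intervene at extraction. He should add 200 mM arginine before the detergent, check the pH, and retain it in the bead washes and elution. A final size-exclusion run can go without it. Rescue of the existing heavy fractions is unproven, so he should start from fresh membranes. Some pairs will remain, and blue-native PAGE beside an untreated preparation will show how much he has gained.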